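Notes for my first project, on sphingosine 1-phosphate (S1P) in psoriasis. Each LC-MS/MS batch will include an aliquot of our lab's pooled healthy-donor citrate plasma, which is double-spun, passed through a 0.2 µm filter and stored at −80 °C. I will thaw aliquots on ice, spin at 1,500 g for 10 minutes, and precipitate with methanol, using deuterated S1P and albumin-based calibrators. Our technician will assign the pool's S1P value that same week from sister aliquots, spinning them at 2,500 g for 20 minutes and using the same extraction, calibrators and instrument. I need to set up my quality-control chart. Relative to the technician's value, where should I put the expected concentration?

We have two measurements of the same pool, and the only stated procedural difference is the spin after thawing. So we ask whether 2,500 g for 20 minutes removes any S1P that 1,500 g for 10 minutes leaves behind.

In ordinary plasma it could. Platelets and red cells carry S1P, and any left in suspension would release it into the methanol, so a gentler spin could read higher. Our pool, however, was double-spun and passed through a 0.2 µm filter before freezing. Platelets are a few micrometres across and red cells are larger, so neither remains to be pelleted or to rupture on thawing. Anything they released during the original preparation is shared equally among the aliquots.

Next we consider what passed through the filter. Most plasma S1P is bound to apolipoprotein M on HDL or to albumin, and neither carrier sediments at these forces. Small vesicles also need much harder spins. Thawing on ice can leave some cryoprecipitate, but that is mainly fibrinogen and associated proteins, so a slight difference in pelleting it should barely affect S1P.

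Could something else create an offset? Citrate dilution and any loss on the filter affect both sets of aliquots equally. An imperfect match between albumin calibrators and plasma is also shared, since the extraction, calibrators and instrument are the same, and the deuterated standard corrects for variation in recovery and ionization. Degradation within a week at −80 °C is negligible. That leaves us with ordinary operator and batch scatter, which has no predictable direction and is what the chart is there to track.

The risk of a meaningful bias from the different spins is negligible for this pool. We put the expected concentration at the technician's value, with no correction, and set the limits from between-batch variation as usual.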